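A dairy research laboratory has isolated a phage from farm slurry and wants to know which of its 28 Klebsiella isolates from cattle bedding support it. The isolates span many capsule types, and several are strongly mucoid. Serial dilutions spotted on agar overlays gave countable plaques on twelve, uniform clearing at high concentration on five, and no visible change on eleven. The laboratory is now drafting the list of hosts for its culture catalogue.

Consider what produces each observation. A plaque forms when one particle multiplies and its descendants destroy enough neighbouring cells to leave a hole, so the twelve are hosts. Uniform clearing can come from multiplication or from damage by the applied lysate alone. An unchanged overlay shows only that nothing visible happened on agar. Sixteen isolates therefore remain undecided, and more overlays would have the same blind spot. Turbidity cannot decide either, because a culture can grow normally while some of its cells release phage.

What defines a host is the production of new particles. Suppose each day multiplies the phage by R, and each transfer divides it by 100. After three growth periods and two transfers, P = P0 × R^3/100^2. Without replication, R is at most 1, so a start of 10^4 PFU/ml ends at 1 PFU/ml or less. One plaque in a 5 µl spot represents 200 PFU/ml. A solid final count must therefore be progeny, provided it is made on a lawn able to display them.

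1. Choose that lawn first, taking one of the twelve as the indicator. Without it, a zero means nothing.
2. Dilute overnight cultures of the sixteen 1:100 into 6 ml LB, add phage to 10^4 PFU/ml, and shake triplicates at 37°C.
3. Include a known host, a cell-free phage tube to measure carryover, and each isolate without phage to expose prophages or inhibitors.
4. Grow for three days, transferring 1:100 daily. Filter samples before each transfer and at the end, and count on the indicator.
5. With clean controls, catalogue titres persisting well above carryover as "replicates in liquid". If the phage vanishes but thrives on the known host, enter "no infection detected". Keep the overlay scores separately.
6. Redo late or single-tube amplification from the original stock, since mutants can cause it.

This approach comes from Acinetobacter baumannii. Variable capsules make it plausible for Klebsiella, but their role is unproven, so let these sixteen show how often your overlays miss.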